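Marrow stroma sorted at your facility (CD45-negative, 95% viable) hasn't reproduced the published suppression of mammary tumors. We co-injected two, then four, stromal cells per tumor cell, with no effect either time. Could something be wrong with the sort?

Possibly, but I'd suspect the cell ratio first. Two and four stromal cells per tumor cell are both stroma-heavy mixtures. Fresh marrow stroma can suppress at about one cell per ten tumor cells yet lose that effect at ratios like yours, so doubling it may have taken you further from the effective range. This varies between labs and models, so it needs testing in yours. Check the paper for the absolute numbers of both cell types and which way round its ratio is written.

Unless it clearly used your doses, I'd next hold the tumor inoculum at the published number and compare tumor alone with one stromal cell per 100, per 10 and per single tumor cell, adding the published ratio if different. Make one per 10 the main comparison. Use one preparation, identical volume and matrix, and about twelve mice per group. Suppression at the lower doses would show that the sort is fine.

The second possibility is the population collected. Being CD45-negative and 95% viable doesn't establish that cells are stromal, because that gate also contains erythroid and endothelial cells, which can greatly outnumber stroma. This is the quickest thing to check, so do it before injecting. Stain an aliquot for Ter119, CD31 and PDGFRα or leptin receptor for mouse, or CD235a, CD31 and CD271 for human, and plate some for a fibroblast colony assay. If stroma is scarce and low doses also fail, request a sort that excludes those lineages and selects a positive marker. For mouse marrow, collagenase digestion also recovers much more stroma than flushing alone.

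Sorting stress is less likely, although viable cells can still be impaired. Poor colony formation despite the right markers would point that way, and a 100 µm nozzle at about 20 psi, collection into serum-containing medium and prompt injection should help.

If the cells check out and the titration is flat, see whether the authors used cultured stroma, another host strain or a different injection site. Culture changes these cells considerably, so I'd then run their exact preparation alongside the freshly sorted one.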